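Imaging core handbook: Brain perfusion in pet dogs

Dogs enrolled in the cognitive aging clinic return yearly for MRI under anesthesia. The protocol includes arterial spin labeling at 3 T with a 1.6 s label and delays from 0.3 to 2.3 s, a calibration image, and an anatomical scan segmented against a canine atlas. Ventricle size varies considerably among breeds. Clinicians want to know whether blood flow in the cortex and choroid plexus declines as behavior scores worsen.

Always separate the signal into three compartments: gray matter (GM), white matter (WM) and cerebrospinal fluid (CSF). Label survives for seconds in CSF, and a model with only GM and WM shifts most of it into GM. Human figures suggest an excess near 10% for cortex and 30% for plexus at everyday timings. A dog's changing fluid spaces could thus obscure its true trend.

1. Transform the three fraction maps to the perfusion grid, so that they describe the measured voxels. Make sure the plexus is labeled GM, because an atlas may miss it.

2. Fit every voxel with the Buxton model and the added term 2·α·M0b·aBV·exp(−ATT/T1b), active for 1.6 s from arrival time ATT. The other symbols are labeling efficiency (α), blood equilibrium magnetization (M0b), arterial blood volume (aBV) and blood T1 (T1b). Subtract this term, since it represents blood still in transit.

3. At each delay, regress the difference signals in every 5×5 in-plane block on their fractions: ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF. The third column is the essential one, because it gives fluid signal somewhere to go. Retain it throughout the series, even though it may add only noise at the shortest timings.

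4. Obtain perfusion from a kinetic fit to mGM, the unmixed GM signal. Draw the plexus region to include surrounding CSF, since the two share voxels.

5. Leave mCSF out of clinical reports. It is erratic in blocks with little fluid and retains arterial signal even after masking. Questions about blood–CSF exchange need a separate scan with an echo time of about 1.3–1.8 s.

6. Process the data again with two columns, because the human figures may not carry over to dogs and better accuracy has been demonstrated only in simulation. Drop voxels exceeding 30% WM, then graph the percentage change against delay and GM fraction in 10% bands. Modeling CSF should lower values chiefly along ventricles and sulci. If it does not, inspect the registration and segmentation.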